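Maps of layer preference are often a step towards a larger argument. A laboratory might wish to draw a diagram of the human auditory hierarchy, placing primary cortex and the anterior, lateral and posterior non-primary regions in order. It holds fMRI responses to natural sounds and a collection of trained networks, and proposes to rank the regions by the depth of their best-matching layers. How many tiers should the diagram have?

Most people would rank regions under one metric and bootstrap the ranking. That captures only sampling noise: in auditory fMRI, regression and representational similarity analysis each reproduce their own group-average depths closely, yet agree only weakly.

Calculate both sets of depths, and compare their correlation across network-region pairs with each metric's split-half reliability. Test regional differences under each, paired within network. For trained networks that outpredict a standard spectrotemporal model, both place non-primary cortex deeper than primary, but an order among non-primary regions isn't established. Draw two tiers, adding others only where both metrics support them.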